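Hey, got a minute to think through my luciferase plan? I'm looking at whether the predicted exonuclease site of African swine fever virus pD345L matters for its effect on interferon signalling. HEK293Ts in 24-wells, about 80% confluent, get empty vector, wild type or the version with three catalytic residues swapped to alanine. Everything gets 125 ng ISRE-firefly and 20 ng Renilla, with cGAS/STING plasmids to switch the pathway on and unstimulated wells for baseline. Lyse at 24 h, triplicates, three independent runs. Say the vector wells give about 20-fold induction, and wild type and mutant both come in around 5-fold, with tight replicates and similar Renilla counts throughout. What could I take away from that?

Going from 20-fold to 5-fold means both proteins cut induction by about three quarters. Similar Renilla counts argue against cell death, poor transfection or a general shutdown of plasmid expression, which is reassuring for a putative nuclease.

The usual worry with a triple mutant is that it folds or expresses badly. That would make it lose activity, though, and yours suppresses as well as wild type, so enough functional protein is evidently there. Could it retain enough catalysis to do the job? That is unlikely with three catalytic residues replaced by alanine, provided the site is correctly predicted. You also have 5-fold induction left, so the reporter hasn't bottomed out, and tight replicates over three runs should have exposed a substantial loss of inhibition.

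I'd conclude that pD345L dampens cGAS/STING-driven ISRE activation and that those three residues are not required for it in this overexpression assay. That points to a mechanism independent of the predicted exonuclease activity, such as binding to a signalling component.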